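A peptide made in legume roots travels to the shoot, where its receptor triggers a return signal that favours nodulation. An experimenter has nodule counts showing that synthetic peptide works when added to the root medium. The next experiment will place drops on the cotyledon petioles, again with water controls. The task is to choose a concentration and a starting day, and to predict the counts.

Nodule number reflects exposure at the receptor. As a rough model, write exposure as E = aC, where C is the applied concentration and a describes access. Equal exposure requires:

C(shoot) = C(root) × a(root) / a(shoot).

The endodermis excludes most root-applied peptide, whereas petiole drops bypass it. The ratio is therefore probably small, and an unchanged concentration overshoots.

Overshooting would be harmless if the response plateaued, but it can reverse, for unknown reasons. In plate-grown Medicago, SymCEP7 works on roots at 1 µM. On petioles, it promotes at 10 pM to 10 nM, does nothing detectable at 100 nM, and gives fewer, later nodules at 1 µM.

Because access is unknown, measure the curve for each system. Apply tenfold steps from 1 pM to 1 µM, count early and at 14 days, and compare each level separately with water.

Access also sets timing. Root entry takes about 48 hours, roughly as long as the susceptible zone stays responsive, so pretreat roots by two days. Begin shoot dosing by inoculation. A day later appears ineffective, though evidence is thin, and a delayed group would check it.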